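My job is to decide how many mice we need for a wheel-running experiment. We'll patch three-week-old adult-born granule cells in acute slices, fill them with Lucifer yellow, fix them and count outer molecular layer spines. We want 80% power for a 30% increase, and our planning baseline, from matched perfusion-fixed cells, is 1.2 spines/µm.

That baseline comes from cells spared the procedures mine will live through, and cells keep responding until they are fixed. Even tissue dissociated on ice for sequencing switches on stress genes, which then pass for native expression.

Here the provocation would be slicing and filling. I can't borrow its direction from the spine gains in sliced CA1: these young cells can read about 45% low even when brilliantly filled, perhaps because new spines withdraw. Planning for a difference of 0.36 spines/µm could leave us underpowered.

The drop seems proportional across groups, so I'll keep the 30% and multiply the baseline by 0.56. That gives about 0.67 spines/µm and a difference of 0.20. The factor rests on little evidence, so I'll pilot our protocol with fixed timings, then calculate mouse numbers from the filled cells' mean and between-animal scatter.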